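Dear student,

Sensor-pocket mutations in the bacterial enzyme ThsA are supposed to provide a control that ignores its activating signal. In leaves, they can instead switch it on and kill the tissue, possibly because the sensor also serves as a brake.

Deleting Legionella's adaptor IcmS is supposed to identify proteins that need it for export. In stationary phase, though, the mutant also destroys part of its secretion machinery, and unrelated cargo suffers. Each time, the altered part seems to have held a second job. Now consider your proposal.

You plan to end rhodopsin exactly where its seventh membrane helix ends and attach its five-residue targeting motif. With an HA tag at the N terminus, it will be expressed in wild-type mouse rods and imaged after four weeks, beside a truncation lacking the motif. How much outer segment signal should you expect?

Like the sensor and the adaptor, your tail has other work: its first lysine probably holds the helix in position. The direction of the error can't be deduced from that, as ThsA warns us, but for rhodopsin it is known. Expect almost no delivery of either construct, with protein held in the endoplasmic reticulum and the motif looking useless.

Escape can take both the lysine and the motif, so please add two constructs before blaming the missing tail. Restore the native lysine alone in one, and with the motif in the other. Only the second should improve much, to roughly a third of the cell's signal. Read that as escape rather than specific targeting, since untargeted membrane proteins reach outer segments too.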